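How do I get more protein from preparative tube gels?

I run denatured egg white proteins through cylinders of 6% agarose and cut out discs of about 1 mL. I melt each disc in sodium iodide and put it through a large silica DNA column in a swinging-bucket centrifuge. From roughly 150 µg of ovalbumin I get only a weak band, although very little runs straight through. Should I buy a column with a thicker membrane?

This pattern arises when protein sticks to silica during loading and stays there during elution. The likely, though unproven, cause is oxidative crosslinking while the disc melts, which would happen whatever the gel shape or column size. A thicker membrane is unlikely to help.

Put the reductant in ahead of the heat. For one disc, combine 10 mL of 7.5 M NaI, 4 mL of 3.75 M NaCl and 150 µL of fresh β-mercaptoethanol in a hood. You then have about 1% thiol, with 5 M NaI and 1 M NaCl for binding. Adding thiol just to the elution buffer will still leave you short.

Adjust to slightly below pH 5, mainly for any small proteins you also want. Melt briefly, load, and wash with absolute ethanol only. Release the protein with 0.1% SDS in 20 mM Tris at pH 8.

Columns vary, so split a disc and treat only one half with thiol. Compare both eluates with dilutions of your starting material on SDS-PAGE to see what you gain.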